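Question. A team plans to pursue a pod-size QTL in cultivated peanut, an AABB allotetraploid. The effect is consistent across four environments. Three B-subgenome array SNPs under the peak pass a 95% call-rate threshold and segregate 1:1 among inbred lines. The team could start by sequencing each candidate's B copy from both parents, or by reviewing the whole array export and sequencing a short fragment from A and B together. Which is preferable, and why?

Model answer. One might first fear that the QTL is an accident of one season or field, but its consistency across environments answers that.

The weaker point is that the markers must distinguish between very similar templates, and have been selected for nearly always giving a call. Where one template is absent, such selection can favour the assays that respond to the other. Assays that correctly report nothing are thrown away, and the remaining data make the region look intact.

If one peanut parent lacked the B segment, truly B-specific probes would call in only about half the lines, far below 95%. The three survivors might be detecting A. Sequencing B copies one by one would then produce a series of unexplained failures, and the team might drop those genes from consideration.

In an allopolyploid, a polymorphic marker segregating 1:1 does not prove that both parents carry its locus. Such markers can lie within a lost segment in oilseed rape, apparently by detecting the homoeologue. Whether this peanut interval behaves similarly has to be tested, so the second approach is preferable.

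The team should order every marker physically, including the rejects, and look for a block that fails in one parent and the same half of the lines. Any such block should be scored as present or absent, and pod size compared between the groups. The shared fragment should span known A/B differences and be Sanger sequenced from each parent. Both should give a band. Mixed peaks at the diagnostic sites indicate both copies, whereas A bases alone suggest that B has been lost.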